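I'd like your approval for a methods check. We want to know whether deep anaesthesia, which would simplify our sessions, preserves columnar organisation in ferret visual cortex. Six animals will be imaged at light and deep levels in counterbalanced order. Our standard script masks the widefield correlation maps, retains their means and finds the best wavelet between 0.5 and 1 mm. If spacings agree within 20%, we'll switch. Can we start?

You are treating the survival of a number as evidence for the survival of a pattern. That only works if the number would vanish, or change sharply, when the pattern did. A search confined to reasonable values gives a reasonable value for any input, including one whose only feature is its perimeter.

Imagine that deep anaesthesia replaces patchy activity with events spanning the field. The masked map becomes a flat shelf, and the script, probably responding to its edges, may return around 0.9 mm. True spacing is about 0.8 mm, so you would be comfortably within tolerance. You could adopt a regime that hides the columns you mean to study.

Please amend the acceptance rule first, since a wavelet fit can deliver a normal-looking spacing with no columns present. Make a uniform map in each ferret's own mask and send it through the same script. Don't borrow my 0.9, as your masks and settings may give something else. At each depth, compare real with uniform wavelengths by a paired test, reporting both and the confidence interval of their difference. Apply your 20% criterion only if both depths show repeating patches and are distinguishable from the uniform maps. If the deep recordings fail, you haven't shown preservation, and should keep the lighter level.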